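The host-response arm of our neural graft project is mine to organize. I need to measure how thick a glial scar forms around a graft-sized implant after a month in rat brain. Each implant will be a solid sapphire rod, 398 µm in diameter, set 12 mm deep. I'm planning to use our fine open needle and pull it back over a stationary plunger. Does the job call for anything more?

Delivery becomes a concern when the needle holds something soft. Agarose-encased neural grafts occasionally end up compressed after open-needle placement in rat brain, going by a little qualitative histology, and that is why they get a sheathed tip.

My rods are solid sapphire. Whether the force comes from tissue in the bore, loading or friction on exit, it is far too small to shorten or buckle one, and there are no aggregates or axons inside to distort. I'll use the open needle, withdraw over the held plunger, and measure the scars at one month.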